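Read hastily, a failed competition test says that a drug-binding site is false. A light-activated copy of the drug marks the site, and excess drug should prevent the marking. Yet with weak, greasy drugs, real sites can stay marked, possibly because both molecules fit at once.

Pocket prediction has a similar weakness. FTMap counts simulated probe clusters, and its soluble-protein cutoff excludes many real receptor pockets, probably because competing sites take some of the probes. Both rules demand something that only some true cases have.

Now for my own schedule.

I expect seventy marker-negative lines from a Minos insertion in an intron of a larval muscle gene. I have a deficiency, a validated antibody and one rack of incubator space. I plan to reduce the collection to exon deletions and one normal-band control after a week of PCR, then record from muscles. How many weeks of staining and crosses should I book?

That depends on how many lines deserve to survive the first week. My shortened band is a compulsory credential, like blocked marking or a high cluster count. It could cost me alleles, and my control would come from the unexamined rejects.

A Minos line can lack detectable protein with the element gone and every exon present. A small intronic lesion may be responsible, but the evidence is too sparse to predict how many I would miss.

I will therefore book staining for all seventy, with positive and null controls in each batch, before discarding anything. Dim lines then need a cross to the deficiency, about two weeks, followed by sequencing of the whole locus, introns included. Recordings wait until my control shows normal protein and phenotype.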